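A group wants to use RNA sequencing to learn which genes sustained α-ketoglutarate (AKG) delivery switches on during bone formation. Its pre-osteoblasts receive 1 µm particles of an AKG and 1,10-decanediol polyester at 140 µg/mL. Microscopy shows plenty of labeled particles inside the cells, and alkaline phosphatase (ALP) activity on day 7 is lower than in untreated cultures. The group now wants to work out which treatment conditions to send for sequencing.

The telling detail is that a polymer containing decanediol is inside the cells. Its consequences follow from the mass balance.

Each repeat unit forms from one AKG and one diol, less two waters. Its mass is therefore 146 + 174 − 36 = 284 with decanediol, or 146 + 146 − 36 = 256 with 1,8-octanediol. Hydrolysis returns both partners in equal numbers, so ALP and gene expression reflect both, and no change of dose alters their ratio.

The maximum diol concentration in the medium, in mM, is the dose in µg/mL divided by the repeat mass. Here, 140/284 gives about 0.5 mM. Free decanediol hinders proliferation from roughly 1 mM, so this looks safe. Yet the calculation assumes even mixing, whereas engulfment may concentrate the diol inside cells.

It follows that tolerability must outrank slow hydrolysis when choosing a diol. Decanediol particles can depress differentiation and intensify macrophage inflammation, while octanediol particles promote differentiation with little macrophage effect. Sequencing the present cultures could attribute a diol response to AKG. The group should instead proceed as follows.

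1. Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours, without catalyst. For greater activity, include 6 kDa polyethylene glycol at the mass of the AKG.
2. Precipitate plain polymer from dichloromethane into methanol, or the copolymer from methanol into water.
3. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Probe-sonicate for two minutes, since smaller particles are more potent, then evaporate the solvent and wash.
4. Titrate around 20–30 µg per well in 24-well plates.
5. Confirm that ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls, and examine macrophages with and without lipopolysaccharide.
6. Sequence the passing condition alongside those controls.

Diol toxicity is a probable explanation, and the evidence spans only two diols, so these checks are essential.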